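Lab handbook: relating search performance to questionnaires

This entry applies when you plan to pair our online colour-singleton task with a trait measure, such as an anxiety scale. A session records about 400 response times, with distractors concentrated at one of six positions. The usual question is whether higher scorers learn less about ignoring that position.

Most people immediately correlate suppression (rare-position minus frequent-position time) with anxiety. However, this dependable group effect gives unreliable personal scores.

1. Retain distractor-absent trials, since capture is rare-position minus absent time.
2. Compute split-half reliabilities, corrected by 2r/(1+r), before and after excluding bivariate outliers on odd and even scores. A few people supply most of suppression's reliability.
3. Calculate √(suppression reliability × anxiety reliability), which limits the expected correlation. If you couldn't detect that, stop and improve the measure.
4. Otherwise, derive suppression and capture from non-overlapping rare-position trials, because same-trial scores share noise and correlate. Report the anxiety correlation with and without capture partialled out.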